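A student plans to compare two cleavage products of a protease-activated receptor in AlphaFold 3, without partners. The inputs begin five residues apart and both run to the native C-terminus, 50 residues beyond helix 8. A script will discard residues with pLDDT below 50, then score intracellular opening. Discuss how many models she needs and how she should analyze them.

**Model answer.** The design treats "nothing added" as "nothing bound", although each input includes a possible binder. When a system provides its own stimulus, baselines rise and real differences can be squeezed out. In leaves, for example, directing a methylating enzyme to introduced DNA can have no visible effect, probably because the plant has already done the methylating.

Here the internal source is the disordered tail, which could occupy the G protein site in both products. Both would probably be shifted toward opening, and she might conclude that the cleavage position hardly matters. More models would only make that biased estimate more precise. The size of the bias is unknown.

AlphaFold 3 can insert the tail whatever its confidence score, and her filter acts only after the helices have been positioned. She should end both inputs at the same residue just past helix 8, then generate about 100 models each from 20 seeds. She should plot two intracellular Cα distances, 3.50–6.36 and 5.58–8.47, marking active and inactive structures. Full-length runs serve to measure the tail's influence, while differences between the truncated ensembles give her hypotheses to test in signaling assays.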